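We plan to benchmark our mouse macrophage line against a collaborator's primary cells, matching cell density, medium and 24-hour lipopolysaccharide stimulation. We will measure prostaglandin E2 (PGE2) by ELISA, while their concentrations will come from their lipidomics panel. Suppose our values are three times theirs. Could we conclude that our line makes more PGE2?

Your comparison sets a signal that may have several contributors against a measurement that separates them. An inclusive total tends to exceed a single component, even in identical samples.

Seaweed processors see this when they weigh a calcium precipitate as alginate. Other polysaccharides settle with it, so the weight can far exceed the alginate found by sugar analysis.

Your ELISA reading resembles that weight, with related lipids as the possible passengers. You could credit your cells with a difference that belongs to the assay, so the conclusion would be premature.

PGE2 ELISAs can read notably high in activated macrophage supernatants, probably through recognition of other cyclooxygenase products. Results from different labs are mixed, so find out for your kit. Snap-freeze paired aliquots, and have both cell types measured together by liquid chromatography with tandem mass spectrometry. Ask for 2–3 ng/mL deuterated PGE2-d4 before extraction, and for separation from PGD2. Compare your ELISA with its paired result to assess the kit, and compare the cells using mass spectrometry alone.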